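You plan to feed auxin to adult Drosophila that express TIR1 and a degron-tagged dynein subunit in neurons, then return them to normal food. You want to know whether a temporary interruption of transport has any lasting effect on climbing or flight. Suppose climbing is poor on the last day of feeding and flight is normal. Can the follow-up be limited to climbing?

Keep flight in the follow-up. In adult C. elegans depleted of kinesin-1, which returns slowly, swimming can look intact when auxin ends and fail later while crawling recovers. That pattern is not established for fly dynein, but it is a risk you can check cheaply.

Use a short feeding period that still gives a defect, finding its length in your own flies. Score climbing and flight, and measure the tagged protein in neurons, at withdrawal and 24 and 48 hours later. Include untreated flies of the same genotype and age, plus auxin-fed TIR1-only flies.

If the controls deteriorate too, investigate ageing, leaky degradation and auxin toxicity first. If flight worsens only in treated degron flies, map when each defect begins under continuous feeding, without assuming that this predicts recovery order. If the protein stays low, the flies are still partly depleted, so try less auxin or a shorter exposure before calling anything irreversible. Suspect lasting damage if a defect remains after the protein returns. If the protein returns and nothing worsens, read the follow-up as recovery.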